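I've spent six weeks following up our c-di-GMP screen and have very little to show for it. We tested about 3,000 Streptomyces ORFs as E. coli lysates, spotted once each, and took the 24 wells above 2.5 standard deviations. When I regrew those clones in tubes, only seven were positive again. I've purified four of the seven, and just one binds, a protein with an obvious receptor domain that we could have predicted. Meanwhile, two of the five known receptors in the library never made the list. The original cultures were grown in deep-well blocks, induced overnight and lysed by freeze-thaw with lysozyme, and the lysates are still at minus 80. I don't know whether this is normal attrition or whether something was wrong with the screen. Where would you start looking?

I'd start with the two missed receptors and your original scores. The attrition is mostly normal: with 3,000 single measurements, a 2.5 SD cutoff gives about 19 false positives by chance, close to the 17 you lost. The bigger concern is missed binders.

- Poor expression or solubility is likeliest, as GC-rich Streptomyces genes often struggle in E. coli. Run total and soluble fractions of all five known receptors on a gel or tag blot. If the missed two are absent or insoluble, try 16 to 18 °C induction, better aeration or a solubility tag.
- Scoring may have buried them. Rescore each plate by median and MAD, and check for position effects. If they land just under the cutoff, respot the top 150 or so from the freezer in duplicate.
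- Lysis may have been uneven. Compare frozen block lysates with fresh, sonicated tube cultures of the same five clones. If only the fresh ones work, fix growth or lysis before rescreening.

Don't discard the three purified nonbinders yet. They may have lost a cofactor or partner, or copurified with c-di-GMP, so check A260/280 and add them back to empty-vector lysate. Test all seven lysates with excess unlabeled c-di-GMP versus GTP, and purify the remaining three only if competition is specific.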